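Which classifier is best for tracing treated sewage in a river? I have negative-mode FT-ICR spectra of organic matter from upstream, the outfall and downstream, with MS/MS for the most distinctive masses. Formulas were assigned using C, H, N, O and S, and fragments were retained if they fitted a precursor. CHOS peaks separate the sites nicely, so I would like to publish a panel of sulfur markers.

What stands out is that you kept only fragments fitting a CHNOS precursor, although effluent carries phosphorus, chlorine and fluorine compounds. Your workflow could never reveal them. Ions closer than about m/R merge, even into symmetrical peaks with excellent mass errors, so any classifier might separate your sites using markers you have wrongly named.

Return to the unfiltered peak lists and recalibrate against CO₂ and H₂O losses. Calculate precursor minus product for every singly charged pair in each window, using experimental masses. Search those values against negative-mode reference losses covering P, Cl and F, starting at ±0.2 mDa. For each marker, count the hits that its formula cannot explain, and repeat with decoy losses and other tolerances to gauge coincidence.

Reassign markers with recurring excess hits using the extra elements. Check them at higher resolution or through isotopologues, such as ³⁷Cl at +1.9970 Da. Seeing ³⁴S does not rule out an overlapping ion.

This screen is only lightly tested, so treat flags as provisional, and regard poorly fragmenting markers as unchecked. Then train your sulfur panel on the consistent ones.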